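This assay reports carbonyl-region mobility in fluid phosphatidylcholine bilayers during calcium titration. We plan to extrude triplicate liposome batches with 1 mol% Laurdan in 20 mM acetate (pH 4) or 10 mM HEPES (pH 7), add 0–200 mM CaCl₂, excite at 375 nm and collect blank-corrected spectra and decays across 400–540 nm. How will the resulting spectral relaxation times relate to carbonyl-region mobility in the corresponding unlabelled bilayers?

Excitation increases Laurdan's dipole moment, and its emission then shifts to the red as the surroundings reorient. In a fluid bilayer, the nanosecond part of that shift reflects motion of the hydrated carbonyl groups around the fluorophore. Time-resolved spectra reconstructed from the decays give its time course.

The comparison requires the probe to sit at the same depth at both pH values, which could fail if its dimethylamino group became protonated at pH 4. However, this is an aromatic amine conjugated to an electron-withdrawing carbonyl, making it a very weak base, with a pKa of roughly 3 or lower in water. Burial in the bilayer favours the neutral form further, and bound calcium makes the surface positive and repels protons. Any small protonated fraction would also lose the charge-transfer absorption excited at 375 nm, so it would contribute essentially no signal. The emission therefore comes from neutral Laurdan, anchored by its lauroyl chain at its usual depth, in both buffers. At one probe per hundred lipids, the bilayer itself is barely disturbed.

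The relaxation times should thus be a faithful relative measure of carbonyl-region mobility in the unlabelled bilayers at both pH 4 and pH 7. Longer times mean lower mobility, and a lengthening with added calcium can be read as a real slowing of that region.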